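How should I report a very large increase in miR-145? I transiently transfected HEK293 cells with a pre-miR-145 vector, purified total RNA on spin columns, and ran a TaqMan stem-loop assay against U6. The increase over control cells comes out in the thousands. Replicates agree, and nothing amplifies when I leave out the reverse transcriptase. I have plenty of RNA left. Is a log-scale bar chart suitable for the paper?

Treat the remaining RNA with DNase and measure again before plotting. Vector DNA passes through columns, and its precursor sequence can generate signal even with a TaqMan probe. Reverse transcriptase is needed for most of that signal, so leaving the enzyme out gives false reassurance.

Make up 20 µL with 5 µg RNA, 2 µL of 10× buffer, 40 units of RNase inhibitor and 4 units of RNase-free DNase I. Prepare a DNase-free twin. Keep both at 37°C for an hour, bring EDTA to 5 mM, inactivate for 10 minutes at 75°C, and cool on ice. Recheck concentrations and put 10 ng into each 15 µL RT. Inputs above about 20 ng can depress results against U6.

With ΔCt = Ct(miR-145) − Ct(U6), your overestimate is roughly 2^(ΔCt treated − ΔCt mock). It could be large or negligible, as only a few assays have been examined. Testing vector alone, with and without digestion, shows whether yours detects it and whether the DNase worked.

Then plot the treated samples against treated controls. A log scale is fine.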